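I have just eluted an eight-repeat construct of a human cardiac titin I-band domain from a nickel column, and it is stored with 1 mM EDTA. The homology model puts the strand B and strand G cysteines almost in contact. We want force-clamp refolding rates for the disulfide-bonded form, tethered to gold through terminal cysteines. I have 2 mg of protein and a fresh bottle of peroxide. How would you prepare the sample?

Use copper with that peroxide, because buried cysteines can stay mostly reduced for days in peroxide alone, however close they sit. First remove the EDTA, which binds copper, and any reductant. Incubate overnight in 1 mM CuCl₂ and 0.3% peroxide, comparing 4 °C with room temperature. Restore the tethering thiols with 20 mM TCEP on ice for 30–60 minutes, which buried disulfides survive, then run size exclusion. Yield varies by domain, so confirm that steps near 6 nm largely replace the untreated protein's 26 nm steps at 100–170 pN.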